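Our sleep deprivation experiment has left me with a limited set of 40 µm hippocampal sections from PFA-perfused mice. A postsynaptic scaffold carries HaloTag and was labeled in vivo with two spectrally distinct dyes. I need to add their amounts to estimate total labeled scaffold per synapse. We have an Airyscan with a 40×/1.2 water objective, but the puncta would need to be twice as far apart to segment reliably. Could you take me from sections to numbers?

You can double the spacing by embedding the sections and placing them directly in pure water. The crucial choice is to leave the tissue unsoftened. Most expansion procedures call for proteolysis or heating in SDS, yet your dyes stay put only while their protein remains anchored. Either treatment could make your totals too low, by an amount that has not been established.

1. Anchor lightly, using acryloyl-X at 0.033 mg/ml in PBS for 1 hour.
2. Make up acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), 4-hydroxy-TEMPO (20 µg/ml), TEMED (2 mg/ml) and APS (2 mg/ml) in cold PBS. Agitate the sections in it on ice for 30 minutes.
3. Transfer to chambers and allow 1 hour at 37°C for polymerization.
4. Cut away spare gel and immerse in room-temperature pure water for three washes of 1 hour. Expect about twofold growth. The fourfold swelling you may have read about involves softened tissue and more highly charged gels, so you don't need PBS to limit it.
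5. Lay each gel in a glass-bottom well, surround it with four spots of silicone grease and press on a coverslip. Precoating with 0.2 mg/ml poly-L-lysine plus 1:500 Photo-Flo helps if gels slide.
6. Collect Airyscan stacks with your objective at approximately 57 × 57 × 230 nm per voxel.
7. Align the channels, outline synapses and remove local background. Turn intensities into concentrations with standards recorded at the same settings, and only then add the dyes.

Commit just one section initially, because labs disagree about how well unsoftened brain tolerates water, and different recipes can crack it. Measure its enlargement from landmarks, search for splits or warping, and compare background-subtracted signal summed across the same region before and after. An eightfold drop in voxel brightness is expected from the added volume.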